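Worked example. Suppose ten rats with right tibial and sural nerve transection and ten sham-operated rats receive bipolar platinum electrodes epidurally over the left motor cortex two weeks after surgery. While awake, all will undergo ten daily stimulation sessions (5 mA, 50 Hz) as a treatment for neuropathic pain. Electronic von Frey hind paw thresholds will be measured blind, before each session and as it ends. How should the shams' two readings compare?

Your shams have no neuropathic hypersensitivity to relieve, so the natural expectation is that their two readings will match. That depends on where the current goes and whether the rat can still respond normally afterwards.

Starting at the electrodes, some current will shunt through fluid and dura, and the rest will enter the cortex. Therapeutic stimulation is kept below motor threshold, usually at tens to a few hundred microamps in rats. Your 5 mA is roughly ten to a hundred times that. Pulse width and contact area matter, but shunting would have to remove nearly all of it to make this a gentle stimulus. Sustained at 50 Hz, it is likely to spread beyond the target, drive right-sided contractions and provoke seizures. With small platinum contacts, repeated sessions could also damage the underlying cortex.

Next, the filament's signal travels through sensory pathways, where stimulation could produce tingling that changes withdrawal even in an uninjured rat. At ordinary currents I would expect little effect from this, and here it would be overwhelmed by the motor disturbance.

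Finally, the instrument records only the force at which the paw leaves the tip. An involuntary jerk gives a falsely low value, while rigidity or post-seizure unresponsiveness gives a high one that resembles analgesia. A blinded tester cannot recover the sensory threshold from either.

As written, then, I would not expect the shams' readings to match. The end-of-session threshold will most likely be raised and erratic, or unobtainable, and later pre-session values may drift as injury or kindling accumulates. Please don't run it at 5 mA. Check whether 50 μA was intended, specify the pulse width, and use charge-balanced pulses below each rat's motor threshold. With that correction, the shams should show little change compared with the nerve-injured rats.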